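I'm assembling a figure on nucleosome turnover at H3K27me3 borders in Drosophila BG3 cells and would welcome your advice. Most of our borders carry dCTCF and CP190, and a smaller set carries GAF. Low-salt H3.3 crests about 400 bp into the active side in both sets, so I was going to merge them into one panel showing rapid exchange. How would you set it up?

Most of your borders carry dCTCF, and that is where H3.3 can point the wrong way. Its crest there tends to coincide with reduced labeling of new histones, whereas at GAF sites the two climb together. Keep the sets apart. Overlay each with BG3 metabolic labeling (CATCH-IT) and nucleosome density, then judge exchange from labeling at the crest versus either side, allowing for occupancy. Without labeling, caption the panels "H3.3 enrichment" and note that existing evidence, limited to one cell line's averages, favors locally slower turnover at dCTCF borders.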